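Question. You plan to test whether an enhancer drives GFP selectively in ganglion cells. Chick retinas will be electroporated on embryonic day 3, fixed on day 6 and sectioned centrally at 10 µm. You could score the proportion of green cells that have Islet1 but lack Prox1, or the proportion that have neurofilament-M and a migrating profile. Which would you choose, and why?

Model answer. One label is being certified against another, so the verdict depends on how exclusive the reference is in this material. Where several populations share an identifier, all of them get recorded under one name. Standard typing of Staphylococcus aureus has this weakness: bacteria already living in a mouse can match an inoculated strain, making failed colonization look successful.

Here the unnoticed matches would be amacrine, horizontal, bipolar and photoreceptor precursors, all of which transiently express neurofilament-M, as they do the RA4 antigen. An enhancer active in young neurons generally could therefore pass as selective for ganglion cells. Requiring a migrating profile or vitreal position would not prevent this, because amacrine and horizontal precursors make the same journey.

I would choose Islet1 with Prox1, which is usable through about day 6. Starting at 1:50 and 1:5,000 respectively, I would score green cells in thin confocal planes throughout the retinal depth, rejecting Prox1-positive ones as horizontal cells. One ambiguity remains at this age, since the earliest cholinergic amacrine cells also have Islet1 without Prox1. Before calling the enhancer selective, I would score choline acetyltransferase-positive green cells as off target, or cross-check with Brn3a.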